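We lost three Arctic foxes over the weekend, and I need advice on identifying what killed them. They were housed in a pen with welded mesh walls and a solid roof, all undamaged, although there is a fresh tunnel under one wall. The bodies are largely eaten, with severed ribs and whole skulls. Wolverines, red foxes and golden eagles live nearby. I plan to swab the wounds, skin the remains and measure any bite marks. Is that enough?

The solid roof and undamaged mesh mean that an eagle could not have reached these foxes, so your plan is appropriate. Where foxes are exposed to the sky, heavy feeding can erase talon wounds, and feathers in the mouth may be the only trace of an eagle attack. Here the way in was a tunnel, which calls for an ordinary investigation of mammal predation.

Photograph the tunnel and any tracks with a scale, collect snagged hair and droppings, and then block the opening. Swab wound margins for predator DNA before skinning, using fresh gloves and instruments for each fox.

Skin what remains, particularly the head, throat and neck. Look for paired canine punctures with crushing and surrounding hemorrhage, which indicates biting during life. Measure the spacing of clear pairs and compare it with reference skulls, allowing for overlap between species and for bites from penmates.

Name the killer where wounds, DNA and tracks agree. Gnawed ribs show only feeding, so if no wound with hemorrhage survives, report which mammal fed and leave the cause of that death unconfirmed.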